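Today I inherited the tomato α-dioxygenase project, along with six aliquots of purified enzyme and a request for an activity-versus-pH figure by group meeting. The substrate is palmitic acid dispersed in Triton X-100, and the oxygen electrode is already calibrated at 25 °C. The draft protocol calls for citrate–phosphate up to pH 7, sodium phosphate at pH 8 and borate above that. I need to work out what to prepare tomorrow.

Everything up to pH 8 in that draft contains phosphate, which can sharply reduce α-dioxygenase activity. I could mistake escape from phosphate for a preference for alkali, and rescaling would preserve the error. A universal mixture would merely spread the phosphate to every point. PIPES, HEPES and MOPS are doubtful replacements because they can inhibit too.

I will prepare acetate for pH 4–6, Tris–HCl for 7–9 and glycine–NaOH for 9–10, each titrated at 25 °C and used alone at 0.1 M. Tris at pH 7 will be my baseline, with substrate and detergent fixed throughout. I need pH 9 in both Tris and glycine, and any gap between them stays in the figure. I will also read the pH before and after runs, especially at the weakly buffered 6 and 7.

I cannot assume the tomato protein shares the sensitivities of its few examined relatives. To find out, I will add increasing phosphate to the baseline assay at constant pH and ionic strength. A decline beyond replicate scatter rules it out.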